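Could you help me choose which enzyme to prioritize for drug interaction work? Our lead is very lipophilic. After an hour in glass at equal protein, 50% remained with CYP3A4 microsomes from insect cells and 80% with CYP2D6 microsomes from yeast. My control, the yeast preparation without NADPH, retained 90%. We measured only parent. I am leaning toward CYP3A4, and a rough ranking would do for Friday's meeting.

These data cannot support even a rough ranking. Non-metabolic loss can differ by tens of percentage points between preparations, despite glass and equal protein, so the yeast control could create all your apparent CYP3A4 turnover. For now, report CYP3A4 as "50% recovered, fraction metabolized undetermined."

Rerun both preparations in replicate, each with and without NADPH, including time-zero samples. Within each, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Treat differences within replicate scatter as unresolved, and keep both enzymes under consideration until then.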